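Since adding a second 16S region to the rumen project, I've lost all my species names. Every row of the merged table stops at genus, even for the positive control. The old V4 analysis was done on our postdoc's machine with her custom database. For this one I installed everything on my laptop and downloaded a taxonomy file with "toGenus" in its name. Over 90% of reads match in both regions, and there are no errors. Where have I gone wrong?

It's almost certainly the "toGenus" file, which contains no species names. Your reads match well, but the labels stop at genus.

Ask your postdoc for her database, ideally the full-length sequences and taxonomy, since a V4-trimmed copy won't cover your second region. Otherwise, download the matching "toSpecies" file, or use GTDB, which includes many uncultured rumen organisms under placeholder names. Rebuild any regional databases, then repeat the classification and merging. You needn't redo the denoising.

Try the positive control first. If names are still missing, check that your merging script keeps the species column. Many rumen organisms will properly remain at genus, and for a fair comparison you should rerun the old V4 data against the same reference.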